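The dye QUMA-1 is meant to reveal four-stranded RNA, and in human cells it does so selectively. In fixed malaria parasites, however, much of the glow comes from DNA, so total fluorescence overstates the RNA. A tool's reputation for selectivity covers only the places where somebody has looked.

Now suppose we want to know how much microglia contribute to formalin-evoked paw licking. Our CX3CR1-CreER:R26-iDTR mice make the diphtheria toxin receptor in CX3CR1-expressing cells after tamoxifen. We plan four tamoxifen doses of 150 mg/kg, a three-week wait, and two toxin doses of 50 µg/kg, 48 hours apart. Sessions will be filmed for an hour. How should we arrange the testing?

Notice that one gene decides which cells die, while the behaviour draws on tissues from paw to brain. Any other population sharing that gene may be caught too, and its work credited to our target.

Our dye is CX3CR1, and our unwanted DNA is the resident macrophage of the dorsal root ganglion, which can also promote pain. Test the day after toxin and you will probably overstate the microglial contribution, by an unknown amount.

The three-week wait spares blood monocytes and skin macrophages, but it does not protect ganglion macrophages. What helps is something no analogy could tell you: they repopulate faster than microglia. So give formalin three days after the last dose, when their numbers have recovered and spinal microglia are still largely absent. Don't take a reduced second phase with a spared first as proof of selectivity, because macrophage depletion can produce that too. Stain the tested animals, using Iba1 for spinal cord and ganglia, and F4/80 for paw skin.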